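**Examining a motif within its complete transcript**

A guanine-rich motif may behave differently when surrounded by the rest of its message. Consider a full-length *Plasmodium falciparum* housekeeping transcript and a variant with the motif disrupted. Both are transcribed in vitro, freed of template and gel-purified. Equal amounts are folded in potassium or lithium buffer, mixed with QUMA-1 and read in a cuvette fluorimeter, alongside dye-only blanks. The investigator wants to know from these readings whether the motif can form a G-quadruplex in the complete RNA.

Interpretation depends on what is available to bind the dye. In fixed *P. falciparum*, nuclear DNA appears to supply much of the QUMA-1 signal, so whole-parasite brightness cannot be assigned to RNA without nuclease controls. Here the template has been removed and the transcript purified. With no competing DNA in the cuvette, fluorescence above the blank can be read as RNA signal in the ordinary way.

First subtract the appropriate dye-only blank from each reading. Next, calculate the potassium reading minus the lithium reading for each transcript. Finally, compare these differences across independently folded replicates, keeping the instrument settings constant.

Potassium favours quadruplex folding, whereas lithium supports it poorly. A potassium-dependent gain that shrinks or disappears in the variant therefore supports a quadruplex at the chosen motif. A gain shared equally by both transcripts may arise elsewhere in the molecule.

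No additional digestion or DNA correction is required. The conclusion concerns the transcript's ability to fold in solution, and leaves open how much of it is folded in living cells.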